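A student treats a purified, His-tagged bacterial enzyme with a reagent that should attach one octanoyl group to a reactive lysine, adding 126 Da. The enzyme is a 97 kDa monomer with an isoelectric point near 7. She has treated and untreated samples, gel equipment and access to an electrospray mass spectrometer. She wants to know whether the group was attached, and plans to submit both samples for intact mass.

**When can so small an addition show on SDS-PAGE?** It can show on small acidic proteins that bind SDS poorly. Octanoylated E. coli GcvH, for example, runs visibly below its apo form on a 12% gel.

**Is there reason to expect that here?** No. Her enzyme is large and near neutral, so its mobility should follow its mass, and a gain of about 0.1% will not resolve.

**What should she do?** She should proceed as planned, desalting both samples, measuring their intact masses and looking for a 126 Da increase.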